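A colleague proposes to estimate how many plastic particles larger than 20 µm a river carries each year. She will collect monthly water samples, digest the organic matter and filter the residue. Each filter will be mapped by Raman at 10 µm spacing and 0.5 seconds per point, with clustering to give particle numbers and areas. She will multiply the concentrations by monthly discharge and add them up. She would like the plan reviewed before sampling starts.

The half-second exposure stands out, because the same map is expected to find the particles and draw their boundaries. With polylactide, these settings identify roughly half as many particles as optical targeting and give far less area. I suspect that the spectra, particularly at the edges, are too weak to classify. Any such loss would pass straight into the annual load. Laboratories have had mixed results, however, and river plastics may respond differently, so she should test her own setup rather than double her counts.

I recommend the following pilot.

1. Spread the digest thinly on a filter held flat. Touching particles are undercounted optically, and most spectra can go unmatched on a dirty, crowded surface.
2. Photograph a few fields in darkfield. The smallest target must cover more than 50 pixels, and 2 µm per pixel achieves that down to about 16 µm for round particles.
3. Apply an adaptive Gaussian threshold twice, with windows above 49 pixels for large particles and above 9 for small ones, scaled to the resolution. This catches more real particles than a global Otsu threshold, along with more false positives.
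4. Tune the settings against hand-marked images for count, area and Feret diameters, treating the areas as estimates.
5. Record about 20 seconds near each particle's centre and match it to a library. Four 5-second accumulations at 3 mW, with a 532 nm laser and a 20× objective, suit polylactide and are a starting point here. List failures as unidentified.
6. Overlay her usual map, compare confirmed counts and outlines, and look for unassigned, shrunken or split particles.

Should mapping be unavoidable, finer steps or longer exposures might narrow any gap, at a cost in time, and she would need to repeat the comparison. She should keep her plan if the pilot agrees within the accuracy the load requires, and otherwise multiply discharge by the optically targeted concentrations.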